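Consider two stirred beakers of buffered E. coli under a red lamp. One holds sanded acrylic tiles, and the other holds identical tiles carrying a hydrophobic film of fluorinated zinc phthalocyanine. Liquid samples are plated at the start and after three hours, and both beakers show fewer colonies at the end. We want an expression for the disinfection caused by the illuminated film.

Independent survival fractions multiply, so reductions, L = log10(initial/final), add. Let A and B be dark losses on coated and bare tiles, H lamp damage, and P photosensitized killing.

Under illumination, coated tiles give A + H + P and bare tiles give B + H. Subtracting yields P + A − B.

A fluorinated film can nearly eliminate adhesion, leaving A near zero and P understated by B. Since this is not guaranteed, measure A and B with darkened beakers. Then:

P = [L(coated, lit) − A] − [L(bare, lit) − B].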